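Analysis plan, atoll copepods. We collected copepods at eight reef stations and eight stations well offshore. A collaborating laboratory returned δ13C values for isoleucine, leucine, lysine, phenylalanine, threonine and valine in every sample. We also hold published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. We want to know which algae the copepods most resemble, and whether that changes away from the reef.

Published separation among these cultures can fail when consumer data force a shorter amino acid panel. Without isoleucine, diatoms and prasinophytes overlap, which can hide a difference between reef and offshore feeding, whereas all four groups stay apart without lysine. Our samples have all six amino acids, including isoleucine, so we will use the standard analysis.

1. We will subtract each sample's mean across the six amino acids from its individual values, treating cultures and copepods alike. This removes baseline offsets.
2. We will drop one centred column. The six sum to zero, so no information is lost.
3. We will fit a linear discriminant analysis to the cultures and report its leave-one-out confusion matrix.
4. We will assign the copepod samples to the four groups and compare assignment frequencies between reef and offshore stations.
5. We will flag samples far from every culture cluster, because the classifier must choose a class and the library lacks cyanobacteria.

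Diatoms and prasinophytes will remain separate classes. Assignments will describe resemblance to cultures and will not be read as diet proportions.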